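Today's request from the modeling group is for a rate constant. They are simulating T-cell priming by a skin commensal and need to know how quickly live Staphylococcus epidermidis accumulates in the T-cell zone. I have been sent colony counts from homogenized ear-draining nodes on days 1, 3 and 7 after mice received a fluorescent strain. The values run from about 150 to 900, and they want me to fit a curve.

My curve might just describe buildup on the capsule and in adjoining lymphatics, which can supply counts this large unaided. Before fitting, I'll request matched, untrimmed nodes for every day, since location can change. I need sections from several depths, stained for CD3, B220 and nuclei and imaged edge to edge. I'll sort every intact bacterium into outside tissue, capsule or subcapsular sinus, B zone or T zone. The T-zone counts, scaled for sampling, belong in the fit, with cultures supporting viability. If that zone is empty, I have no demonstrated accumulation to model.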